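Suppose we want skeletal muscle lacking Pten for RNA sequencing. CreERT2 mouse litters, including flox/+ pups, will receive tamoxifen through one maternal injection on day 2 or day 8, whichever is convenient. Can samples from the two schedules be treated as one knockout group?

Pooling requires equal deleted fractions, d. Equal doses cannot ensure this, since ratio-measured kidney Pkd1 deletion falls from about 25% to 1% between these days.

A heterozygous genome retains two copies outside the floxed segment and 2 − d inside. The inside/outside ratio, normalized to wild type, is therefore 1 − d/2, and 1% deletion shifts it only 0.005. Retained excised circles add inside copies back, hiding deletion. However, each deletion creates one chromosomal junction.

So count Pten junctions in muscle for both days, calibrated to 1% or below. Unless deletion is adequate and matched, don't pool.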